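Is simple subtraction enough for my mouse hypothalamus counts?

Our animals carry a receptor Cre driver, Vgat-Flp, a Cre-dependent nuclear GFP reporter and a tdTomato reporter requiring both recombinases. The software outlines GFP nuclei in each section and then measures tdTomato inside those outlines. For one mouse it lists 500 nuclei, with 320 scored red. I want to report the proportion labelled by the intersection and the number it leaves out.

The usual approach divides the intersection count by the parent count and subtracts for the remainder, and its weakness is the assumption that every intersection cell belongs to the counted parent. When the totals come from separate genotypes with different reporters, outside cells can inflate the proportion and shrink the remainder.

Your procedure meets that assumption. Both labels are read in the same section, and tdTomato is measured only inside GFP outlines. Red cells outside the parent population never enter the count, so all 320 belong to the 500.

Go ahead with 320/500 = 64% labelled and 500 − 320 = 180 unlabelled in the sampled sections. Repeat the calculation for each mouse, then report the mean, spread and number of mice, along with the genotype and your scoring rule. Call the remainder GFP-positive, tdTomato-negative cells, since that is what you measured. No additional crosses are needed to support this calculation.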